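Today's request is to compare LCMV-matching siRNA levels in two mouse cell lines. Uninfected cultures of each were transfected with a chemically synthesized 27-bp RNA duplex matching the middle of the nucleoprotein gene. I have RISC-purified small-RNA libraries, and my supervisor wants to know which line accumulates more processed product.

During LCMV infection, viral 5′ ends yield largely Dicer-independent RNAs with an extra G, which persist through RISC purification and stray into the siRNA size range. Those would need soft-clipped alignment and a separate tally. These cultures, though, are uninfected, and their only viral sequence is a synthetic internal duplex. Nothing here makes those terminal RNAs. I'll simply count 21–23-nt reads matching either duplex strand, divide by host miRNA reads, multiply by one million, and compare the lines.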